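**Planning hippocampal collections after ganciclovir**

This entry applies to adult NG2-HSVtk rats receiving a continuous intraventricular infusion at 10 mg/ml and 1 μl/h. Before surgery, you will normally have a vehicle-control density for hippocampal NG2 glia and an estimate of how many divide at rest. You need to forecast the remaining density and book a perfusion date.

Scaling loss to resting division seems natural, but it ignores survivors dividing to fill vacancies and becoming vulnerable themselves.

1. Multiply control density by about 0.15 for day one, because replacement apparently begins quickly.
2. Use a factor below 0.01 for day two. Do not adjust it upward for slow resting turnover, since virtually all cells seem to be recruited.
3. Book perfusion at 48 hours if you need near-total removal.
4. Confirm with NG2/Olig2 double staining in a pilot, because these estimates rest on one line and results elsewhere are mixed.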